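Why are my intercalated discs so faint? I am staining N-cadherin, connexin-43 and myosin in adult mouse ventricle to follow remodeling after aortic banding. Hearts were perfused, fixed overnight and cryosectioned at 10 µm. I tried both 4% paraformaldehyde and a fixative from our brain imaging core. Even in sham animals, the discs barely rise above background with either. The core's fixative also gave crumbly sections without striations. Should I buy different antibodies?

Images like these can arise when two fixatives fail for different reasons. Overnight paraformaldehyde (PFA) tends to mask epitopes, while brain recipes often combine glyoxal with acetic acid. In heart, even 0.8% acid can reduce N-cadherin signal-to-noise roughly sixfold, and 9% glyoxal with 8% acid leaves muscle brittle, shrunken and without sarcomere staining. Check the core's ingredients, and try the following on fresh hearts before replacing antibodies.

1. Make plain 3% glyoxal, leaving out both acid and ethanol. This is the decisive change. Stock volume equals final volume × 3 ÷ stock percentage, so 50 mL takes 3.75 mL of 40% glyoxal and 46.25 mL PBS. Record the pH and keep it dark at 4°C for up to a month.
2. Perfuse through the left ventricle with PBS followed by fixative, then immerse overnight at 4°C.
3. Wash, leave overnight in 15% sucrose and overnight again in 30%, then freeze and section.
4. Permeabilize for an hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20. Block and stain.
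5. Run 15-minute and overnight PFA controls, because the overnight control alone exaggerates glyoxal's benefit. If you want to try acid or ethanol, add each separately.
6. Estimate signal-to-noise by dividing peaks by valleys along intensity profiles across the discs.
7. Check localization. Connexin-43 should lie beside N-cadherin without overlapping it completely. Myosin outlining the plasma membrane suggests artifact.
8. Look for widened gaps between fibers in an eosin-stained section. In thick sections, also plot signal against depth, since myosin staining can halve within about 5 µm.

The evidence behind this is slim, especially for connexin-43, so confirm it in unoperated mice first. It is unclear whether acidity or acetate does the harm, and pH-adjusted recipes may behave differently. Some targets, including periostin and VE-cadherin, may gain nothing from glyoxal.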